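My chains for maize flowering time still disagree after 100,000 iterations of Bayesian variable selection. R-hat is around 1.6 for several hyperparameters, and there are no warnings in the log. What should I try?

My best bet is that the chains are stuck on different sets of correlated markers, which simply running longer seldom cures and which needn't trigger a warning. Overlay their traces for model size, effect variance and residual variance first.

Flat traces at different levels suggest separate modes. Maize flowering time tracks population structure strongly, so fit three to five principal components or family effects, plus a kinship term. Prune near-duplicate markers at r² above about 0.95, and use swap moves or block updates if available.

If the traces wander slowly, with inclusion proportion rising as effect variance falls, those two are trading off. Parameterise by total genetic variance and give the proportion a weakly informative prior. If they are all still drifting towards one level, extend the burn-in. Also confirm that every chain received identical data and scaling.

Test changes on short runs, then run four chains from dispersed starts, aiming for R-hat below 1.01 and effective sample sizes above 400. Compare inclusion probabilities by window, since chains can pick different SNPs while agreeing on the region.

If that fails, fix the proportion at 0.0001, 0.001 and 0.01 in turn and report the findings that survive all three, or use a mixed-model scan followed by SuSiE fine-mapping. Don't pool the current chains.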